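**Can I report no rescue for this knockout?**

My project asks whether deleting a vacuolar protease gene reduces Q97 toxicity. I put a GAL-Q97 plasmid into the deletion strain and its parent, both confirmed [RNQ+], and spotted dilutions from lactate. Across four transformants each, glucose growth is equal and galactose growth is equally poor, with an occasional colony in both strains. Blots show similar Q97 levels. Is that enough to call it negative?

**Best answer:** Compare mutant and parent at matching dilutions, using glucose to check loading. Yours behave alike, so report no detectable rescue under these conditions.

Sparse growth can conceal suppression when a GAL-driven helper gene comes on at the same moment as polyQ and has too little time to work. An overnight galactose preculture helps in that case. Your deletion was in effect long before induction, so nothing needs time to catch up, and spotting from lactate was appropriate. The occasional colonies occur in the parent too and can be treated as background escapers.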